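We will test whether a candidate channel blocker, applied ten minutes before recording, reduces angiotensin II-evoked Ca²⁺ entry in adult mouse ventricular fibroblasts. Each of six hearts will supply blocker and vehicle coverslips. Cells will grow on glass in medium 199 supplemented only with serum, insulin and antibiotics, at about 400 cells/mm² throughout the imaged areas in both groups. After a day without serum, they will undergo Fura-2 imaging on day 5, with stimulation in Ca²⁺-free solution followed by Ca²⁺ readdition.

Angiotensin II responses in these cells depend on the local density at which they grow. Sparse cultures on glass lack measurable entry on day 5, and a density difference between groups can pass for a drug effect. Here both groups will have grown at about 400 cells/mm², above the roughly 300 at which entry is seen, so the ordinary paired comparison is appropriate.

For each cell, we will calculate the background-corrected 340/380 ratio. Release will be the peak after angiotensin II minus the resting ratio. Entry will be the peak after Ca²⁺ readdition minus the ratio immediately before readdition. We will average cells within coverslips, and coverslips within each heart and treatment, making the heart the unit of analysis.

The primary outcome will be the blocker-minus-vehicle difference in entry, reported with its 95% confidence interval and a paired t test across the six hearts. Release will be analyzed in the same way as a secondary outcome. A smaller readdition response in treated cells will be interpreted as an effect of the compound.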